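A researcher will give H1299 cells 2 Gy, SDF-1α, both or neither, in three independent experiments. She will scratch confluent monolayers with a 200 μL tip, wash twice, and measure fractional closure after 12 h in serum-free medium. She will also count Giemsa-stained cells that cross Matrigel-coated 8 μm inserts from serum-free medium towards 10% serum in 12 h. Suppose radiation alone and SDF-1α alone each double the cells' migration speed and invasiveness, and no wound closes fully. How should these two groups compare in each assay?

I need to work out whether equal changes in movement would give equal readouts. Scratch closure reflects how far the edges advance, and since no wound closes fully, there is no ceiling to hide a difference. The insert count reflects how many cells get through the Matrigel and membrane in the time allowed, with the same serum attractant for both groups.

My main hesitation is cell division. SDF-1α can promote proliferation, so extra cells might help fill the scratch or add to the count beneath the membrane. How much could that contribute? H1299 cells double in roughly a day in full serum, so even unrestricted growth would add only about 40% in 12 hours. Here the scratched monolayers are confluent and serum-free, and the invading cells start without serum. What matters is only the extra division caused by SDF-1α, and cells newly prompted to leave G1 would mostly not reach mitosis in that time. My rough estimate is a difference of a few percent, perhaps ten, against a 100% increase in movement.

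I also wonder whether radiation would pull its group down by killing or arresting cells. A dose of 2 Gy can delay division and reduce later colony formation, but most of that death follows subsequent mitoses, over days. In a 12-hour assay soon after exposure, nearly all the cells should remain attached and able to move. The delay removes only part of an already small contribution from growth.

I therefore expect the radiation-only and SDF-1α-only groups to look about the same in both assays. Each should show roughly twice the untreated fractional closure, given similar starting widths, and roughly twice the untreated number of invaded cells. Any advantage that division gives the SDF-1α group should be too small to change that comparison.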